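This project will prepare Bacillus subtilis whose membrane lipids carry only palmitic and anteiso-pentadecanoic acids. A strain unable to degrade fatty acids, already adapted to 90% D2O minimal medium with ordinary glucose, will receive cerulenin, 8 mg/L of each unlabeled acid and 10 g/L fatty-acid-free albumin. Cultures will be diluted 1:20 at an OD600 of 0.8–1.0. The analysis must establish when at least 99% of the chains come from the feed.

The composition at each passage arises from inheritance, uptake and any synthesis that escapes inhibition. The dilution formula, 20^(-n), describes inheritance alone, so its prediction of success at passage two will not determine harvest. We will schedule five to eight passages for clearance and adaptation, treating that sparsely supported range as provisional.

At every passage, we will analyze fatty acid methyl esters by GC/MS. Native content will be the amount of cell-made chains divided by total chains. It will include iso-branched species, anteiso-17:0 and cell-made versions of the two supplements. In this medium, those versions are partly deuterated, so they give broader, earlier peaks with distinct mass spectra. We will harvest when native content is below 1% and measure the harvest itself.

Each cerulenin batch will be titrated from about 50 µg/mL and prepared just before inoculation. Every passage will include an inhibited culture without fatty acids. Growth in that control, or a plateau in native content, will prompt a recheck of the inhibitor. Neither a clear control nor vigorous supplemented growth will count as proof of replacement.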